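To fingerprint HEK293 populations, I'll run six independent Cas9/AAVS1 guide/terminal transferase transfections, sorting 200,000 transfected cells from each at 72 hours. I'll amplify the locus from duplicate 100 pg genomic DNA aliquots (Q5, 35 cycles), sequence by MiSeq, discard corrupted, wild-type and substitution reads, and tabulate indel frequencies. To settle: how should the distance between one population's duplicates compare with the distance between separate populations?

Duplicates should agree only if each aliquot represents its population. A haploid human genome weighs about 3.3 pg, so 100 pg contains roughly 30 copies of AAVS1, and fewer once wild-type alleles are discarded. The 200,000 sorted cells probably carry hundreds to thousands of distinct indels, given the random insertions made by terminal transferase.

Each duplicate therefore draws a different handful of molecules. An indel at 1% frequency is missed about three times in four, and when captured it appears at about 3% or more. Even a 10% allele varies by roughly half its value. Sharing a DNA stock does not cancel this error, and neither 35 cycles nor deep sequencing restores molecules never sampled. Separate populations, meanwhile, share the common repair outcomes and differ mainly in the rare ones being lost.

Sequencing noise could also separate duplicates, but Q5 and MiSeq errors are mostly substitutions, which are filtered out. Residual indel errors, roughly well below 1%, are far too small to compete.

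Duplicates should consequently be about as far apart as separate populations, giving no reliable fingerprint. Using about 100 ng or more per reaction, roughly 30,000 copies, should bring duplicates closer together and allow population differences to emerge.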